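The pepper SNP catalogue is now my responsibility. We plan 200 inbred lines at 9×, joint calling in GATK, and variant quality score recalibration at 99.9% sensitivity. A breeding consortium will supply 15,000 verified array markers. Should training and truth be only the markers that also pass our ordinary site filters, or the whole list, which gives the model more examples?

These examples earned their reputation on a different instrument from ours. If ours reads some of them badly, a classifier required to accept nearly all of them has to accept other bad readings too.

Pepper has a very repetitive genome, so some real markers may attract misplaced reads. They would lower the tranche cutoff and probably make artifacts look normal to the model, padding my catalogue with false SNPs. The support for this is indirect and comes from tomato, so in pepper it's a suspicion.

I'll choose the subset, because a verified marker still has to be well called in our data. I'll pull the markers from our raw calls, inspect their annotations and exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3. If none fails, the choice is moot. Otherwise I'll recalibrate the raw calls with each list, and see whether SNPs passed only with the whole list blur the population clusters, as noise should.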